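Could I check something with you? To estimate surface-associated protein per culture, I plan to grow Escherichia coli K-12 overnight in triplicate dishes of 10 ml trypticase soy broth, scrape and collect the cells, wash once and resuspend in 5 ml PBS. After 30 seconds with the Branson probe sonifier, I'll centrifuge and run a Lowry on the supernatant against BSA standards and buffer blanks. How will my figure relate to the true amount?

Your figure will probably be much too high, quite possibly by severalfold or more, because most of the protein in that supernatant will have come from inside the cells.

The step I keep coming back to is the probe sonifier, which is a standard tool for breaking E. coli open. Could 30 seconds be brief enough to strip the surface and leave the cells whole? It depends on the amplitude, and I wouldn't expect complete lysis, but in only 5 ml, ordinary settings should rupture an appreciable fraction.

So how much breakage could you tolerate? A 10 ml overnight culture holds very roughly 5 mg of cell protein. Suppose the loosely attached surface material is around one percent of that, or 50 µg. Breaking just a tenth of the cells would release several hundred micrograms, and even one or two percent lysis would rival what you want to measure.

Nothing else in the procedure removes that contribution. The wash comes before the damage, the spin leaves soluble cytoplasmic and periplasmic proteins in the supernatant, and Lowry responds to protein from any source. Your triplicates could agree nicely because you broke a similar fraction each time.

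I'd replace the probe with something gentler, such as vortexing or shearing through a needle for flagella and fimbriae, then pellet the cells and filter the supernatant. Assay a cytoplasmic enzyme such as glucose-6-phosphate dehydrogenase in both that extract and a fully lysed sample, so you can estimate how much of the protein is due to leakage. If you also want proteins anchored in the outer membrane, surface labelling of intact cells would suit you better. As it stands, the number could only be reported as protein released by sonication.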